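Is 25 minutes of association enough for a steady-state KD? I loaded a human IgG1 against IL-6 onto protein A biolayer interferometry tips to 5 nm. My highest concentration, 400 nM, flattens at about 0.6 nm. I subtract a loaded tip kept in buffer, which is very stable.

Your load is about eight times your binding signal, so slight antibody loss matters. Antigen binding speeds some antibodies' departure from protein A, which a buffer tip cannot reveal, however stable. Your plateau could therefore be binding cancelled by loss.

Run 400 nM for up to two hours beside equally loaded tips in buffer and an unrelated protein. Also try IL-6 on an unrelated antibody. If only the matching pair's raw trace falls faster than the reference, measure with covalently coupled antibody. Trust the present KD only if covalent curves and constants agree.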